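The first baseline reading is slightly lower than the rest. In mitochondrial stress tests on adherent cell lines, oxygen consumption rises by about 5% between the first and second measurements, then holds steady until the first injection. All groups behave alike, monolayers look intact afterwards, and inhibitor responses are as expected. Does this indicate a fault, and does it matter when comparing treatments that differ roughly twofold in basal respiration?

No, this doesn't indicate a fault. A small initial rise followed by a plateau is normal settling, usually as temperature and sensors equilibrate. A 5% shift shared by all groups won't affect a twofold comparison.

Calculate basal respiration from the last reading before injection, minus the rate after rotenone and antimycin A. That is the standard calculation, and it leaves out the first reading anyway, so you can use your existing data and keep the protocol as it is.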